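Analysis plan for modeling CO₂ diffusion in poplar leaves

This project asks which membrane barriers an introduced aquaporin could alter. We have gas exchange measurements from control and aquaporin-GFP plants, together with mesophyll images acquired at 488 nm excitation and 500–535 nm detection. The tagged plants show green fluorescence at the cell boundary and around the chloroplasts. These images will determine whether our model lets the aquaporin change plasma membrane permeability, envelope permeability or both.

An aquaporin-dependent envelope term will require evidence that the chloroplast rims contain GFP. Autofluorescence can produce such rims despite chlorophyll's red peak, leading us to model a nonexistent transport route. We will compare green-channel lifetimes at the rim, plasma membrane and chloroplast interior, expecting about 2–3 ns for GFP and generally less for background. Rims lacking GFP's lifetime will not justify the term, although trace protein remains possible. Rims containing GFP will proceed to membrane identification. Even confirmed envelope localization will not by itself demonstrate an effect on conductance.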